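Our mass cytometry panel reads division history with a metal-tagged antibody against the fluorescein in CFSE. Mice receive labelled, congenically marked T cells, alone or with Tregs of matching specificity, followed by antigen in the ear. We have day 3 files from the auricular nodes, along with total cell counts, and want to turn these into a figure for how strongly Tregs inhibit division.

Begin with how cells reach the sample. A precursor dividing i times yields 2ⁱ cells, so Nᵢ cells in generation i represent Nᵢ/2ⁱ precursors. The expansion index is therefore E = ΣNᵢ/Σ(Nᵢ/2ⁱ).

Whatever the detector, the node supplies only the fraction rᵢ of each generation that remains there. You actually measure

E(node) = ΣrᵢNᵢ/Σ(rᵢNᵢ/2ⁱ).

The fractions cancel if they are all equal. However, divided cells emigrate in controls, and antigen-specific Tregs appear to hold them back. Raising rᵢ for late generations raises both the node count and E(node), even without extra division. One sample cannot separate rᵢ from Nᵢ, so you must look where departed cells go, and when.

Harvest three to five mice per group on each of days 3, 4 and 5, adjusting the window with a responder-only pilot. Collect auricular node, spleen, ear and a non-draining node. Multiply each organ's live cell count by its responder fraction, excluding Tregs, and compare generation profiles.

A node surplus with deficits in spleen and ear suggests retention. Fewer divisions and fewer cells across sites, with unchanged apoptosis, support reduced proliferation. Retention has been inferred in only one infection model, so check for that pattern in yours.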